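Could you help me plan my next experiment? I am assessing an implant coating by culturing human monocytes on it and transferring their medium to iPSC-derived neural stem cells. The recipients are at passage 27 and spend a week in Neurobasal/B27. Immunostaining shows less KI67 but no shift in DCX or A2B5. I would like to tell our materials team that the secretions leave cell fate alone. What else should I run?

Start by finding out whether your assay can show a change in fate. Neurobasal/B27 can let growth inhibition through while suppressing the marker response, and cells as old as yours may have lost their glial response.

1. Thaw a vial below passage 10. Plate it in KnockOut DMEM/F-12 with 2% B27 and, in parallel, your current medium. This step matters most.
2. Condition serum-free StemPro neural medium for 48 hours with one million monocytes per millilitre, on coated and uncoated surfaces. Confirm viability, and split each batch between the bases.
3. Treat for eight days at 5%, 12.5% and 25%. Match each dose with cell-free medium incubated on the same surface, and include a known differentiation inducer.
4. For each surface and marker, fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), and inspect the interactions.

These settings rest on exploratory work in one embryonic-derived line, so your iPSC cells and coating need this check. Reassure the team only if the markers remain flat in young cells across bases where the inducer works.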